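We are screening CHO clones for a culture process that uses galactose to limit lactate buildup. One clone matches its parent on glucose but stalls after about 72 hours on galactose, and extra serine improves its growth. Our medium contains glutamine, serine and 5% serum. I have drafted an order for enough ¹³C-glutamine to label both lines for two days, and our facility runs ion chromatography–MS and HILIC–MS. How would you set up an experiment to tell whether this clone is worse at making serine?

Spike [U-¹³C₆]glucose into the existing galactose medium and extract after 10 and 30 minutes. The tracer does not have to be the sugar the cells grew on. A short glucose pulse can label the precursor, 3-phosphoglycerate (3-PG), strongly while a block established over days remains visible.

Two days of labeled glutamine would put little label into 3-PG, leaving you to compare weak signals. Exchanging the medium would also disturb the cells, and fresh serum adds unlabeled glutamine. Galactose is an unpromising tracer because it enters glycolysis slowly.

1. Grow both lines in unlabeled galactose for 72 hours. Seed the slower clone more densely so that cell numbers match at harvest.
2. Pilot several glucose doses, and choose the lowest that labels 3-PG well.
3. Add that dose as a small volume of concentrated stock. Do not wash the cells or replace the medium.
4. Quench separate wells at 10 and 30 minutes, with at least three replicates per line and time.
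5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance, then calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.
7. Confirm that 3-PG labeling is substantial and similar between lines. Lower phosphoserine and serine labeling then points to a block downstream of 3-PG. If precursor labeling differs, divide product fractions by the 3-PG fraction as an approximate correction.

Favor 10 minutes if phosphoserine labeling plateaus, and 30 minutes if medium serine dilutes the signal.

This approach has had little testing across cell types, so also measure pools in unpulsed galactose cultures. Accumulated 3-PG with depleted phosphoserine and serine supports a block that preceded the pulse. The labeling shows how adapted cells route newly supplied glucose. It does not give absolute flux on galactose or identify the usual carbon source, and it could miss a defect that glucose reverses within minutes.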